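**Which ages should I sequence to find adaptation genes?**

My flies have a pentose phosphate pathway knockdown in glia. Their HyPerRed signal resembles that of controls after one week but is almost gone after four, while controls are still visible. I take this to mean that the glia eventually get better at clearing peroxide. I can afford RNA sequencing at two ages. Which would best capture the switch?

**Best answer:** Establish that there is a switch before paying. Chronic redox disruption may extinguish HyPerRed beyond normal ageing, even in stressed cells. Evidence is sparse, so test each genotype at each age against sensorless tissue, and challenge permeabilized brains, starting with 600 µM peroxide then 10 mM pyruvate. Interpret only ages when every group is visible and responds, and tally dark brains as unmeasurable. At four weeks, assess lipid damage by 4-hydroxynonenal staining divided by N-cadherin. Choose sequencing ages from those results, because darkness demonstrates neither adaptation nor stress.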